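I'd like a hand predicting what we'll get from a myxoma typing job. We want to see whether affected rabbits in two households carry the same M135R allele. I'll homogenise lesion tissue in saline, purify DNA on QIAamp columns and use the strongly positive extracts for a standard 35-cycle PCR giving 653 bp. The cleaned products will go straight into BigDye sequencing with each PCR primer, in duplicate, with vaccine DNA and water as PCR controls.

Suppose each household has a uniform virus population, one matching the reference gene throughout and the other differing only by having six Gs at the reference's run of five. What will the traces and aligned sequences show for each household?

Direct Sanger sequencing reads the pooled PCR product, so each peak reflects the majority of molecules at that position. Polymerase can slip in a single-base run, but this generally becomes troublesome at roughly eight to ten bases or more. Five or six Gs are copied accurately in the great majority of molecules. Your strongly positive extracts also provide many starting templates, so one early error cannot take over the product. Any slippage should amount to a faint shadow at most, and would not turn a five-G population into a clean six-G read.

Both households will give bands that look identical on an ordinary gel, at 653 and 654 bp. Apart from the usual poor sequence close to each primer, both should give clean, single peaks before and after the run, because neither contains a mixture of alleles.

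The reference-like household will show five G peaks on one strand and five Cs on the other, and will align without differences. The other will show six Gs and six Cs, with duplicates agreeing. Its alignment will contain a single-base insertion, displayed as a gap in the reference, followed by a perfect match again. The gap's placement within the run is arbitrary. Within the coding sequence, that extra G shifts the reading frame, changing downstream codons and probably introducing an early stop. The two households will be clearly identifiable as carrying different M135R alleles.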